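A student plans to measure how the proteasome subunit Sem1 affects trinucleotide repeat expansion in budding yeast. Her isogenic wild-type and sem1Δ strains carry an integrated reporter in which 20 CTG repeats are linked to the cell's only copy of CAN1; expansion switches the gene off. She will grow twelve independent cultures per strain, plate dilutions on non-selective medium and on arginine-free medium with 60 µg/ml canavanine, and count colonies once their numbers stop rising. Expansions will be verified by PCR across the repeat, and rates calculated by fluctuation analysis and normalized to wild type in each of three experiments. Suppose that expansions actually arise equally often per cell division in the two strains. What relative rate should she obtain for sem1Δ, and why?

The measured rate depends on both how often expansions arise and how often the resulting cells form colonies. Loss of Sem1 impairs the proteasome, and canavanine produces misfolded proteins, so sem1Δ cells might be selectively lost on the plates. To create a false twofold reduction, however, roughly half of the expansion-bearing cells would have to fail to form colonies at all.

That sensitivity requires canavanine to enter the cell. Can1 is its main route, and expansion switches off the only copy. The general amino acid permease is largely repressed on standard ammonium-based medium. Sensitive cells are inhibited at roughly a few µg/ml, whereas cells lacking Can1 grow readily at 60 µg/ml. Hypersensitivity should therefore mainly hasten the death of unexpanded cells, which are meant to die anyway. Substantial residual expression could change this, but nothing given suggests it. Plating a known expanded isolate of each strain with and without the drug would confirm equal recovery.

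Slower growth of sem1Δ is another possible bias. A doubling time roughly 30% longer would turn a three-day colony into a four-day colony, which counting to a plateau accommodates. Fluctuation analysis estimates events per division from the final viable count, so slower growth in culture does not itself lower the rate. PCR excludes resistance caused by ordinary CAN1 mutations.

She should obtain a relative rate of about 1, within experimental scatter. Expansions arise equally often, and once CAN1 is off, both strains exclude canavanine and should be recovered with similar efficiency.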